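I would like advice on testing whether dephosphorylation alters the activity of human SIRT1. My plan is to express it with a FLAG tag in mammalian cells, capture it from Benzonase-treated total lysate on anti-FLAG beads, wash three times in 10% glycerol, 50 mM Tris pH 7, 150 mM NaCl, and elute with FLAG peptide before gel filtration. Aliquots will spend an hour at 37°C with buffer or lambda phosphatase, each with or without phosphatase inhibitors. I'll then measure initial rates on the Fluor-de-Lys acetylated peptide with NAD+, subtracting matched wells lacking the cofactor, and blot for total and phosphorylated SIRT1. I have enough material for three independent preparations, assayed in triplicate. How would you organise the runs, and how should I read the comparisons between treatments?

Run all four treatments side by side from each preparation, and compare NAD+-dependent initial rates per amount of SIRT1. Dephosphorylation alters activity if phosphatase changes the rate relative to buffer, the phospho-signal falls while total SIRT1 holds steady, and inhibitors prevent both changes.

Keep manganese and buffer identical across treatments, randomise well positions, and give each treatment its own wells without NAD+. Average the triplicates, then analyse paired log rate ratios with the three preparations as your replicates.

Other deacetylases could accompany SIRT1 from the lysate, but the zinc-dependent classes work without NAD+. Whatever survives washing and gel filtration contributes equally to the matched blanks and is subtracted, even if phosphatase changes its activity. They therefore won't explain a difference in your corrected rates.

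A lower rate after phosphatase means phosphorylation supports activity on this peptide, and a higher rate means it restrains activity. Compare phosphatase plus inhibitors with inhibitors alone, which accounts for direct inhibitor effects. Unchanged rates despite clear phosphate removal indicate no effect large enough for this assay to resolve.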